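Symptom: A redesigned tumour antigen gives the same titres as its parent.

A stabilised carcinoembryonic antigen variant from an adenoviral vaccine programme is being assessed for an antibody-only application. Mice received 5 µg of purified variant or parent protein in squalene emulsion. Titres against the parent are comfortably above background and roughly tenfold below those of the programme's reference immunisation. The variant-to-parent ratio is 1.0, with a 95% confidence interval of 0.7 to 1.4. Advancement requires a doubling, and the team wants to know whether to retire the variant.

Likely cause: The variant offers no antibody improvement of the required size.

What to rule out: Equal titres can mislead when they come from a highly potent adenoviral immunisation. Individual transduced cells may supply so much antigen that design differences vanish, even after the vector is diluted. Candidates tied under those conditions deserve a comparison in a less potent format before removal.

Why that does not apply: These animals were given a fixed amount of adjuvanted protein, so no transduced cells were making antigen. Titres were also far from both background and the reference level, leaving space for a superior variant to pull ahead. The variant's origin in an adenoviral programme changes nothing about this measurement.

Action: Make the routine checks that ELISA controls passed and that both protein stocks were correctly quantified. Then apply the advancement rule as written. The interval reaches only 1.4, so it excludes a doubling. Retire the variant from this application, keep the parent, and spend no further animals on repeating the comparison in another format.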